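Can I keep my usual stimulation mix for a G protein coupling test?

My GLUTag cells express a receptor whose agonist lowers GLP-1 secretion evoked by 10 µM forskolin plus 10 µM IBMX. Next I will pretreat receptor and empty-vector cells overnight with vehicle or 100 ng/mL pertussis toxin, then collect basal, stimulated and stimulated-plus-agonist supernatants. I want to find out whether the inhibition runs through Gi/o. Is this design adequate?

Yes, keep the mix. The time to worry about forskolin/IBMX in GLUTag cells is when the blocker is the Gq inhibitor YM-254890. That compound depresses the stimulated response on its own and can conceal a rescue, which is why the phorbol ester PMA is preferred alongside it. Your blocker is pertussis toxin, which spares the forskolin/IBMX response in control cells, so there is no reason to switch.

Run the layout you describe, adding stimulated wells with 1 µM somatostatin under both pretreatments. Somatostatin should inhibit secretion in vehicle-treated cells and lose much of that action after the toxin. This shows that the overnight treatment worked.

For each pretreatment, divide secretion with stimulus and agonist by secretion with stimulus alone, subtract one, and multiply by 100. Compare those percentages over independent experiments, keeping the raw concentrations and empty-vector results in view as usual.

If the toxin moves the agonist's effect toward zero, Gi/o contributes. If the agonist still inhibits fully while somatostatin no longer does, Gi/o is unlikely to be responsible.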